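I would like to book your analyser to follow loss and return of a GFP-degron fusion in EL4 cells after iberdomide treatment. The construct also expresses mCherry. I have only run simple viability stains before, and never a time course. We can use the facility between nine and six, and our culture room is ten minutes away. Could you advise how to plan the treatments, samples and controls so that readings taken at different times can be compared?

I would stagger the treatments so that samples finish together and can be read live in one booking. This removes most instrument variation, and saves repeated walks. Book short pilot slots on consecutive days, then about two hours each for loss and recovery.

EL4 cells are murine, and mouse cereblon supports degradation of many IMiD degrons poorly, so check which tag you have. Super-degron GFP responds well, but others may need a sensitising cereblon and their own titration. For the super-degron, pilot 1, 3, 10 and 30 nM iberdomide for four to six hours, expecting about 10 nM to suit. Avoid 0.1 to 1 µM: loss is barely faster, and GFP can rise three hours after washout, then fall again by six. Sample every dose 0, 3, 6 and 24 hours after washout, which needs an early start, and choose the lowest giving enough loss and a recovery that holds, even if incomplete.

For loss, treat 6, 4, 2, 1 and 0.5 hours before a 3.30 pm harvest. For recovery, give staggered pulses of the pilot length ending 24, 18, 6, 3, 1 and 0 hours before harvest, as culture room access allows. Awkward points and a 48-hour sample can go in another session. Wash three times in warm medium and transfer to fresh wells to limit residual drug. If GFP relapses, lower the dose before adding washes. Use about 200,000 cells per sample in duplicate, keep cultures below a million per ml, and repeat on three occasions.

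Each session needs matched DMSO controls (0.1% or less, washed identically), continuously treated cells and parental EL4 for background. Bring GFP-only, mCherry-only and viability dye controls for compensation. Harvest into cold PBS with 2% serum, carry on ice in the dark, add DAPI and read within an hour.

We can save fixed detector settings at the pilot, with untreated cells comfortably on scale, and check them with beads each visit. Collect 10,000 live, single, mCherry-positive cells, without gating on GFP. Subtract parental background from each median, divide GFP by mCherry, and express this as a percentage of that session's DMSO control. Provided mCherry is a separate protein and stays steady with treatment, this lets you compare across days.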